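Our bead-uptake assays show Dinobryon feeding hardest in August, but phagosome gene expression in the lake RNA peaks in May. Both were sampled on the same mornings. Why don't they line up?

My best bet is that the May peak reflects how much Dinobryon RNA was in the lake, while the beads measure feeding per cell. Dinobryon often blooms in spring, so its transcripts can dominate a library even when each cell eats little. Plot the phagosome signal against cell counts and Dinobryon ribosomal protein transcripts. If they rise together, renormalise using only Dinobryon reads, for example with DESeq2, and check that August has enough reads to compare. Also confirm that the contigs really are Dinobryon, since related chrysophytes are easily misassigned.

If the peak survives, the next likeliest explanation is that these genes don't track ingestion. Actin, Rab proteins, proton pumps and cathepsins also serve growth, membrane traffic and autophagy, and warm August water lets existing machinery work faster. With a Q10 of two, ten degrees would double the feeding rate without any extra transcription. Check whether your gene set follows growth genes, and whether the bead difference survives that temperature correction.

Third, you may be comparing different populations, because spring and summer Dinobryon are often different species. A reference resembling the spring one would undercount August transcripts. Compare lorica shapes in preserved samples and read identity between months, and if they differ, assemble both seasons and sum counts by gene family. Even with one species, gaps in a reference can look like unexpressed genes. If you assigned contigs using one database, repeat with another holding different Dinobryon transcriptomes, and treat the May peak as unresolved if it appears with only one.

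Finally, bead uptake depends on how many real bacteria compete with the beads. Convert it to bacteria eaten per cell per hour using each date's ratio of bacteria to beads, and check that uptake was still linear when you stopped the incubation.

I'd do the renormalisation first, as it takes an afternoon with existing data. If none of these checks resolves it, incubate one population at two temperatures in light and shade, in triplicate, and take RNA and 10 to 20 minute uptake measurements with fluorescently labelled bacteria from the same bottles. Until some genes prove to follow ingestion there, trust the uptake assay for when Dinobryon feeds.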